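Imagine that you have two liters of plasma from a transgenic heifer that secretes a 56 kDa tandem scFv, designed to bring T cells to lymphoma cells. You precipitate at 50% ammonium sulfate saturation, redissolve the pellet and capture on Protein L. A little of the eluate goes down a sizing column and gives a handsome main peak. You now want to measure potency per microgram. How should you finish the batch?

Put the eluate through Protein G, in PBS at pH 7.2, and collect what flows through. Your product has no Fc, which is exactly why this helps: it passes while the heifer's IgG sticks. Verify product recovery, and use an ELISA to calculate IgG removal as one minus the mass remaining divided by the mass loaded.

You may object that the charts say Protein L ignores cattle antibodies. But plasma is so rich in IgG that even a trace retained is probably enough to contaminate your prep.

Two other passengers need watching. Albumin complexed with product mostly runs early on Superdex 200, so leave out the dimer shoulder. Bovine kappa chains, at roughly 50 kDa, can sit inside that handsome peak. Before pooling, silver-stain about 500 ng of each fraction on nonreducing 8% gels and compare reduced samples. Disulfide-linked kappa dimers drop to around 25 kDa, and your product stays put. Blot for product and albumin, then pool the cleanest fractions. Experience across constructs is limited, so check any lingering kappa for interference using antigen-negative cells.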